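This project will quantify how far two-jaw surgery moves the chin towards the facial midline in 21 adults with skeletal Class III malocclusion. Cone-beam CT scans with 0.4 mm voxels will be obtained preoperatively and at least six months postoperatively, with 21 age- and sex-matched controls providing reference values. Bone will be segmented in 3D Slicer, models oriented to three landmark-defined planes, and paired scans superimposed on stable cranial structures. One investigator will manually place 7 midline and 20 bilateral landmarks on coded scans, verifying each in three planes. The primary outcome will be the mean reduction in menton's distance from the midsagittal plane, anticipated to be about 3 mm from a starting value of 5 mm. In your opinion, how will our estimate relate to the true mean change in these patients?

Superimposing scans on cranial structures untouched by surgery lets menton be measured against the same midsagittal plane at both visits. A small error in that plane largely cancels in the paired difference. Landmark placement adds roughly 0.5 mm of random error per scan, or about 0.15 mm in the mean change across 21 patients. Unsigned distances can be inflated by noise near zero, but with typical offsets of 5 mm before surgery and 2 mm afterwards, that effect is minor.

Your estimate should therefore lie close to the true mean change at follow-up, probably within a few tenths of a millimetre. A 3 mm reduction is comfortably measurable and should be reported with its paired confidence interval.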